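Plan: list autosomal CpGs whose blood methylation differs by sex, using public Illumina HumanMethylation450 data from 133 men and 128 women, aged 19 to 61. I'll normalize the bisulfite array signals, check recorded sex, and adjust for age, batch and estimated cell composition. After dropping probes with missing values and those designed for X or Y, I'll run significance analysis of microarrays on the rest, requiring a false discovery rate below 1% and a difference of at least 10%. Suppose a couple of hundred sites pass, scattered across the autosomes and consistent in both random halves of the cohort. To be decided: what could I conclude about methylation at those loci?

Suppose the list proves partly wrong even though recorded sex, covariate adjustment and split-half agreement all looked fine. The error would have to be reproducible and tied to sex itself. That points back to the assumption that each probe measures only its annotated location. Dropping probes designed for X or Y does not remove autosomal probes that also hybridize there.

This is a substantial weakness of the 450K array. Its probes are 50 bases long, and bisulfite conversion reduces most of the genome to three letters, making related sequences harder to distinguish. Several percent of probes, at a rough estimate, have close matches elsewhere. A probe that also binds X can pick up the methylated inactive X in women, while one that binds Y gains a target only in men. Since X-linked methylation often differs between the sexes by tens of percentage points, a mixed signal can readily exceed the 10% threshold.

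Only about 0.04% of some 470,000 autosomal probes would need to behave this way to supply two hundred hits, and the likely pool of probes matching sex chromosomes is considerably larger. Genuine autosomal sex differences in blood are mostly small, so the effect-size filter enriches for the artefact. The false discovery rate offers no protection because the signal differences are real. Such probes would also be scattered across the autosomes and would replicate in both halves.

The supportable conclusion is that these probes give sex-dependent signals. A substantial share probably reflects X or Y sequence, although some will mark true autosomal differences. Before methylation is assigned to those loci, the probes should be checked against cross-reactive probe annotations and aligned to the bisulfite-converted genome, covering both strands and both methylation states. Those with close X or Y matches should be excluded, the analysis rerun, and key survivors confirmed by bisulfite sequencing with locus-specific primers.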